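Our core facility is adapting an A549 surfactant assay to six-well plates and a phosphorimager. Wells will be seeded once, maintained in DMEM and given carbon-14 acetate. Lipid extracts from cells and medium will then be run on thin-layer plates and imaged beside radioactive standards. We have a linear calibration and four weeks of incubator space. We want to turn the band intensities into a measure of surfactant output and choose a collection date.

The wells are seeded only once, so every extra day makes them older and more crowded. To see why that matters, consider where a band's signal comes from.

Labelled lipid in the medium is approximately M = P × s + D, where P is cell protein, s is secretion per unit protein over the labelling period, and D is lipid released by dying cells. Therefore M/P = s + D/P. The measured ratio represents secretion only when the last term is small.

In unsplit A549 monolayers, s peaks at about one week and then falls. From about two weeks, expect around a third of cells to be dead or dying. Waiting thus shrinks the wanted term and can enlarge the contaminating one, whichever detector is used. Growth arrest, lipid stores and returning surfactant protein A cannot stand in for s, because all occur in poorly secreting cultures.

Likewise, a lipid's share is its signal divided by the total. Phosphatidylcholine can gain share simply because other bands fade faster. Phosphatidylglycerol labelling all but vanishes during the fourth week.

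The procedure follows from these relations.

1. Seed 3,000 cells per square centimetre, about 29,000 per well, in low-glucose DMEM with 10% serum. Renew it every two to four days.
2. Supply 0.5 µCi/mL labelled acetate without serum on day 5, and collect on day 7. Use days 2 to 4 when phosphatidylglycerol has priority.
3. Extract, separate and image both fractions, converting intensities to counts with the standards. Retain absolute values as well as shares.
4. Compute M as lipid counts per millilitre times medium volume. Divide by P, and separately by cell number.
5. Assess whether D could be substantial by staining a nonradioactive well with annexin V and propidium iodide.

A 48-hour signal reflects turnover rather than an instantaneous rate. The peak is also only loosely located, so try days 4, 7 and 10 in the new plates.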